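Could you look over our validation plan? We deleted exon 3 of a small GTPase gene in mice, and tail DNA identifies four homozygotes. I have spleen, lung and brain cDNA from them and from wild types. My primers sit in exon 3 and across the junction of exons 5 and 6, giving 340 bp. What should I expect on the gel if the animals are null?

Ordinarily you would expect blank knockout lanes, but that test can fail a genuine null. An expressed retrocopy, meaning a reinserted spliced mRNA, can carry exon 3 and your junction, yielding 340 bp despite clean no-RT controls. First search the reference and alternative mouse assemblies for intronless matches to your mRNA. If any retain your primer sites, digest the products at a site unique to the parent, with pure parental amplicon confirming complete cutting. Nulls should lose the fragments, although an uncut band may persist. Clone that band and match several sequences to their genomic loci.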